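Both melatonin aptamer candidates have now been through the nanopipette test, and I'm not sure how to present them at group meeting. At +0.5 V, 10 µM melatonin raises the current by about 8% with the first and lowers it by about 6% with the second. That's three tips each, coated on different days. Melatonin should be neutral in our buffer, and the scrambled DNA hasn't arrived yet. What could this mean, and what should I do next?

Present them as two preliminary responses of opposite sign, with specificity still untested. Both could be real. A neutral target can change the current by rearranging the charged DNA. If +0.5 V is your low-current branch, as is usual, the first aptamer may be expanding and the second contracting. Contraction concentrates charge, strengthening rectification, and probably slows ions within the layer. Both effects lower that current, while expansion raises it. The sign alone doesn't establish that mechanism, so check for thickness changes by quartz crystal microbalance if you can.

If each candidate was coated on its own day, batch differences could also explain the split. If each sign held across several days, that's much more encouraging. Drift and solvent from the melatonin stock are the other suspects.

I'd proceed in this order:

1. Run buffer exchanges and a vehicle blank, matching any ethanol or DMSO, and check that the melatonin response washes out.
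2. Coat both candidates side by side, ideally five tips each, with similar starting conductance. Include tips without DNA, or with an unrelated oligo of similar length until the scramble arrives.
3. Titrate from about 1 nM to 100 µM with constant solvent, recording full I–V curves. Expect little change on the high-current branch, where the two effects tend to cancel. Use fresh melatonin protected from light.
4. Test serotonin, N-acetylserotonin and tryptophan for selectivity.

For the meeting, plot every tip's signed percentage change, coloured by coating day, alongside a raw trace for each candidate. Don't rank them on 8% versus 6%. Choose later on reversibility, selectivity and working range.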